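A hasty reader of tumour mitochondrial sequences would take every variant in 1% of reads for a mutation, given enough depth. Yet systematic artifacts of unknown origin survive deep coverage and swell the count. An abnormal pattern of base substitutions gives them away.

Wildlife surveyors can overcount too. Old droppings are occasionally judged fresh, and distant calls are placed inside a plot. Across many empty plots, these slips create residents that do not exist. In both fields, uncommon errors have so many opportunities that they become a substantial share of the discoveries.

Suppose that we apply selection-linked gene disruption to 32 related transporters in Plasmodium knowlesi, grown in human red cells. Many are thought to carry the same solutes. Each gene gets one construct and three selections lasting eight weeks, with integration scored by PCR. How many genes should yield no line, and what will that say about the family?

Dispensable genes are our empty plots, and a construct that cannot integrate is the misjudged dropping. Reselecting, like sequencing deeper, repeats any systematic fault. We should therefore suspect that the family will look more essential than it is.

The size of the excess must be measured. Limited experience in P. falciparum suggests that about a sixth of dispensable genes resist disruption. If that carries over and two transporters are essential, expect seven failures, five of them technical.

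Estimate the local rate by including genes known to be dispensable. Record each unrecovered disruption as undetermined, and leave it out of the essential count. Then inactivate those genes conditionally, confirm the loss, and follow growth beside mock-treated controls for about four cycles. Reserve "essential" for genes whose verified inactivation halts proliferation.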